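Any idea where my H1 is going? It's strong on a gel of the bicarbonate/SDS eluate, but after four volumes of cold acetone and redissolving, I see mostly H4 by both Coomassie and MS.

Almost certainly the acetone step, which can favor H4 and lose H1 from basic SDS eluates. Since Coomassie agrees with MS, this is a physical loss. Lysine-rich H1 may stay in the supernatant, or on the tube or in undissolved material, especially after overdrying.

Switch to trichloroacetic acid (TCA), which retains H1. Add one-third volume of 100% (w/v) TCA, leave on ice for 30 minutes, and spin at 10,000 g for 10 minutes at 4 °C. Wash twice with 500 µL of ice-cold acetone, spinning at 16,000 g for 5 minutes. Air-dry, dissolve in water and vacuum-dry before adding MS buffer.

Adding 100 mM NaCl might improve acetone recovery, but acetone in basic buffer can also produce +98 Da adducts, even with cold, short incubations. Washing an acidic pellet is less risky.

To check, run equal proportions of the input, redissolved sample and a hot SDS sample buffer rinse of the emptied tube. Watch H4 too, since TCA can favor H1. If H1 is in the rinse, use low-binding tubes, air-dry only briefly, and redissolve in a little ice-cold 80% formic acid. Dilute that promptly to avoid formylation.

If recovery stays poor, use a 3 to 10 kDa spin filter, wash three or four times with fresh 8 M urea at room temperature to remove SDS, then exchange into ammonium bicarbonate and recover with 0.1% formic acid. Check H1 recovery on a gel first, and keep any old supernatants and tubes, since your protein may still be there.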